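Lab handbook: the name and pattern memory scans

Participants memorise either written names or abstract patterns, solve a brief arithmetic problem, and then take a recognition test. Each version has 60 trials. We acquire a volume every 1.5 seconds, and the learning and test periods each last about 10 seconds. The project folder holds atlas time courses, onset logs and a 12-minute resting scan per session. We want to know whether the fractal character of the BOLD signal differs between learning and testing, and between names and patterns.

1. Take seven volumes from each learning onset and splice them in their original order, separately for each region and material. Repeat for test onsets. One period is too short to analyse, whereas sixty supply 420 points.

2. Chop rest into seven-volume chunks, shuffle them and splice sixty together. This reference is essential. Splicing tends to push task Hurst exponents up, often by a few tenths, until they sit near those of chopped rest. Judged against an uncut task run, that shift would pass for a memory effect.

3. Run detrended fluctuation analysis on every spliced series. Remove the mean, accumulate the values, fit a quadratic within each window of length s, and record the root-mean-square residual as F(s). This measures how fluctuations grow with scale once local trends are removed.

4. Average F(s) over sessions within each region and condition, then regress log F on log s to obtain the slope H. Use a single stretch of small scales that looks straight for every condition, because changing the range can itself change H.

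5. Compare learning with testing, names with patterns, and each with chopped rest, one region at a time. Compare materials separately in each phase, since they may differ in only one. Whole-brain means can nearly coincide while individual regions differ substantially.

6. Scramble individual volumes to test the code, expecting H near 0.5. Scrambled chunks retain their internal structure and may still score high. Also check that the spectral exponent is near 2H − 1, allowing for distortion by nonstationarity.

7. Measure the rise in our own scans, as strongly engaged regions may escape it. Its cause is unsettled. Two reasonable but untested controls are refitting uncut runs over the same scales and cutting rest at our logged onsets.

8. Describe findings as differences in short-scale structure. These chunks cannot reveal long-range memory within a phase, and they may contain responses to the arithmetic.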